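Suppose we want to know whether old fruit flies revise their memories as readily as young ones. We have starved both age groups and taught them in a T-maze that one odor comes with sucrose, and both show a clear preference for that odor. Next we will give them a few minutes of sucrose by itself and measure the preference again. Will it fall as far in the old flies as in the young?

Serve that sucrose in agar vials like the ones the flies have been starving in, and add no odor. The maze is tempting because its sugar tubes are ready, but sucrose given there leaves the memory intact. Both ages would look resistant, and you would learn nothing about aging. A novel odor also protects the memory, even in a vial.

Is the trick just to leave the training place? No, because vials also work for flies trained in vials. Nobody knows which feature matters.

So, three hours after training, tip each age group into 1% agar vials lined with dried sucrose paper for five minutes. Give parallel controls plain paper. Return everyone to sugar-free vials, and test six hours after training. Score flies choosing the rewarded odor minus flies choosing the other, divided by the total. Average two reciprocally trained sets per replicate, and collect at least ten replicates per condition.

The evidence comes from one laboratory, so confirm that sucrose lowers your young flies' score before you interpret the old ones.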